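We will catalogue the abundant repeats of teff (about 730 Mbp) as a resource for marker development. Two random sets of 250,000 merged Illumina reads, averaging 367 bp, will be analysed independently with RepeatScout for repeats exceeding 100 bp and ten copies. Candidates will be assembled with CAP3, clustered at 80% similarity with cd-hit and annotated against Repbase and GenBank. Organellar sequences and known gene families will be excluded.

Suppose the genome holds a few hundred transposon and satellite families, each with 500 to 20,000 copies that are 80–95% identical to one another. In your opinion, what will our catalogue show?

Let's start with what RepeatScout expects. It was built for assembled genomes, where it finds frequent short words and extends them into a consensus. We need to ask whether our reads still supply enough shared words and enough flanking sequence.

Each set holds about 92 Mbp, or 0.13 genome equivalents. A family with 500 copies is therefore sampled about 60 times at each position, and one with 20,000 about 2,500 times. At the divergent end, copies that are 80% identical to each other lie roughly 10% from their consensus, so about a fifth retain any given 15-base word. That leaves us around a dozen exact seeds even in the worst case, with many words to try. Families would need to be several times rarer, or considerably more diverged, for widespread losses.

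What we lack is contiguity. Our 367 bp reads comfortably exceed the 100 bp threshold, but extension stops as reads run out, so a transposon several kilobases long will emerge in pieces. CAP3 will join some, while cd-hit cannot merge pieces that do not overlap. This inflates the number of entries without hiding the family.

We should also check any tandem-repeat filtering, since RepeatScout's usual clean-up script can discard satellite consensuses. Keeping and inspecting those rejects solves that, although very short motifs are better counted separately.

So we should expect a broadly representative catalogue containing nearly all of these abundant families, with the two sets agreeing closely on which are present. It will probably have more entries than there are families, perhaps a thousand or more as a rough guess, comprising partial transposon consensuses and satellite monomers or multimers, some without database matches. That serves marker development well. We should rank candidates by masking independent reads, and avoid treating the entry count as a family count.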